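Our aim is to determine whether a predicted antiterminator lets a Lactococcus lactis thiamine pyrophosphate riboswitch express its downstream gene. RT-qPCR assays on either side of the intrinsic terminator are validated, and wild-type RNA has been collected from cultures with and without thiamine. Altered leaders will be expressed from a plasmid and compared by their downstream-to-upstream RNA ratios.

The usual first move is to reverse every shared base pair in the terminator and expect little downstream RNA. Yet a hairpin with identical GC content, full complementarity, and an untouched U-tract can leak after only four reversals near its loop, making a successful antiterminator knockout look constitutively on.

We will instead reverse one pair, then two, then three and onward, starting separately at each boundary of the shared stretch. Each leader, including the wild type, will have a companion lacking the aptamer and the antiterminator's upstream arm. Both amplicons must lie in retained sequence. Companion readthrough will be estimated as its RNA ratio divided by that of a matched terminator-free construct.

Companions decide eligibility, since no general safe number of reversals is known. Their readthrough must remain near wild type, relative to replicate error and the thiamine response. Leaky variants will be classified as damaged terminators. The model is supported if the smallest eligible variants that lose regulation in each series give low ratios in both media.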